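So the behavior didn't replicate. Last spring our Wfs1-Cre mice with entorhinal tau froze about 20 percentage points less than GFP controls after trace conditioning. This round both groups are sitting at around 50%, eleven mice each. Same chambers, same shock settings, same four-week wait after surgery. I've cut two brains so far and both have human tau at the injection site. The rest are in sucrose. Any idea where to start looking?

Start by working out which group moved, plotting individual mice from both rounds together. If spring's controls were near 50%, the tau mice have lost their deficit, and I'd suspect weaker tau delivery. If they were near 70%, your controls have dropped, and I'd look at the behavior first.

- Weaker expression or spread is my first bet if the controls held. Tau at the injection site in two brains doesn't show that enough reached the pathway. Cut the rest and stain alongside spring sections, scoring layer II coverage on both sides and CA1 tau blind to freezing. Compare injection depth and dentate tau as well, since even in Wfs1-Cre mice, landing about 0.4 mm below the dorsal MEC target can shift spread from CA1 toward the dentate. That might weaken the deficit, though the effect on freezing is uncertain. Check the virus lot, titer and storage too. Faint but well-placed expression calls for fresh virus, while misses or ventral placements call for a coordinate pilot, starting near AP −4.85, ML ±3.45 and DV −3.3 mm from bregma.
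- If the controls fell, look for changes in handler, time of day, housing, age or sex mix. Check the GFP brains for damage as well, since high-titer GFP can be toxic, and lower the dose if you find it.
- Scoring could have shifted either group. Run both rounds' videos through identical settings and hand-score a few blind. Separate baseline, tone, trace and context freezing, because an average can hide a specific deficit. Baseline freezing much above 20% in the tone test suggests generalization, so make that context more distinct.
- The first result may have overestimated the effect. If your standard deviation is around 20 points, eleven per group gives only about 60% power for a true 20-point difference, so a miss needn't mean anything broke.

I'd do the videos today, since that takes an afternoon, and freeze the remaining brains once they sink. Set histological exclusion criteria, including injection depth, before matching brains to behavior.

If histology and scoring match across rounds, analyze both with cohort as a factor and report both. A deciding cohort would need about 29 mice per group for 80% power to detect 15 points at that variability.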